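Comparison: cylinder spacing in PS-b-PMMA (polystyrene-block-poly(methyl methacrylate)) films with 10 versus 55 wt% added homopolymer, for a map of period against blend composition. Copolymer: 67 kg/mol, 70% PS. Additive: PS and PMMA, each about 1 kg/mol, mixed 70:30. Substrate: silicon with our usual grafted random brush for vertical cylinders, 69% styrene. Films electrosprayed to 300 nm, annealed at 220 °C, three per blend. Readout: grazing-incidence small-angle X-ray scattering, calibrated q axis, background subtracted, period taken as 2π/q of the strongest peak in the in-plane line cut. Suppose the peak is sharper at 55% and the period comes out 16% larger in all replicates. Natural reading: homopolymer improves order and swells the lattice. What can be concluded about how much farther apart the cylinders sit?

The calibrated axis, background subtraction and replicates would persuade me that the peak really moved. To turn that into a change in cylinder spacing, though, we need the peak to have the same geometric meaning in both blends, and that rests on the cylinders standing upright in both.

Do we know they do? The brush is your usual one for vertical cylinders, but that doesn't establish neutrality with 55% short homopolymer. The 70:30 additive preserves overall composition, which favors keeping cylinders, yet short chains can gather at interfaces and shift the wetting preference. And 300 nm is many periods thick, so the brush may not control the whole film.

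Suppose the cylinders lie down, then, with the same center-to-center distance a. Upright, the first in-plane peak gives the hexagonal row spacing, 0.866a. Lying down, with close-packed layers parallel to the substrate, the first-order spots sit 30 degrees out of the plane, and their in-plane component gives a itself. In a thin film those spots are stretched vertically and can dominate your line cut. The apparent period would rise by 15.5% with no swelling at all, which is almost exactly your 16%.

Could it still be real swelling? Yes, but chains of 1 kg/mol should penetrate the blocks, spread the junctions and weaken segregation, so even heavy loading could leave the spacing flat or smaller. The sharper peak doesn't settle it, since a differently oriented population can have a different width, and reorientation could repeat in every replicate.

So the line cut alone can't tell us how much farther apart the cylinders sit, and the answer may be essentially zero. Before adding this point to the map, index the full two-dimensional patterns for both blends and calculate the spacing using the orientation each one shows.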